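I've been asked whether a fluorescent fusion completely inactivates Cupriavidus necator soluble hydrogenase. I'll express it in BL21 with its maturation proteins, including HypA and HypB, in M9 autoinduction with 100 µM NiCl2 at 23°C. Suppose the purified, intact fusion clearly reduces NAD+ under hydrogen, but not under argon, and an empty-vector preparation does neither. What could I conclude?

This uses one unoptimised supplement level, and a poorly matched supply can make a sound enzyme look weak. For this hydrogenase, 1 µM nickel can suffice and 100 µM can lower activity, although the IPTG-induced regulatory enzyme can benefit from the higher dose. The reason is unknown and labs' results are mixed, so anyone seeking maximum activity should check from 1 to at least 100 µM.

But to mislead me, the dose would have to change my answer, and I'm asking only whether any activity survives. Excess nickel might shrink the signal. It can't make a dead enzyme reduce NAD+ with hydrogen. A clear positive with those controls would show that the fusion doesn't abolish catalysis, so I'll run the experiment as written and, given that result, report the fusion as active.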